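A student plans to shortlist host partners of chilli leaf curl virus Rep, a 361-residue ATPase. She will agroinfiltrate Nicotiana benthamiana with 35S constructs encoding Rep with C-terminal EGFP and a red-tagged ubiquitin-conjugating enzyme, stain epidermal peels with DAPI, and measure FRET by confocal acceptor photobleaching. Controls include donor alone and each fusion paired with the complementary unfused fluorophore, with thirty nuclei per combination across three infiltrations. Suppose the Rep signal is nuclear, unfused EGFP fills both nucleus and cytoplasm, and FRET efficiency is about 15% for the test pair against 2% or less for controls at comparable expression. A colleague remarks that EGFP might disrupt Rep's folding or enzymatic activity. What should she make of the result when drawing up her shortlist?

I start with what acceptor photobleaching measures: the donor brightens when an acceptor within roughly 10 nm is destroyed. Merely sharing a nucleus should give what the unfused controls give at comparable expression, 2% or less.

Could bleaching create green signal some other way, through photoconversion of DAPI or the red protein? It would have to supply about thirteen percentage points in the test pair alone. The controls contain the same stain and fluorophores and undergo the same bleach, so I find that unlikely.

Then I weigh the colleague's concern. EGFP could impair Rep's activity, and nuclear localisation doesn't prove that the ATPase works. But binding need not require catalysis, and an obstructive tag is more likely to hide an interaction than create one. To mislead her, misfolded Rep would have to trap the enzyme while sparing the free fluorophore, and nothing described suggests such aggregation.

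I would put the ubiquitin-conjugating enzyme on the shortlist. The 15% efficiency is good evidence of close association with Rep in the nucleus. Direct binding and functional relevance belong to the follow-up, and she needs no activity assay before listing it.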